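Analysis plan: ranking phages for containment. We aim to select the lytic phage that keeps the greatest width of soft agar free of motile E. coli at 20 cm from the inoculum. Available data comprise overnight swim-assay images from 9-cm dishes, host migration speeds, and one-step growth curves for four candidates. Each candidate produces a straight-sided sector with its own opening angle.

Candidates will be ranked by gap width measured at 20 cm. Extrapolated angles could mislead, because attractant spared by killing draws the flanks together and can reduce a widening sector to a thin, moving infection.

We will inoculate 24-cm plates near one corner, place phage about 2 cm ahead, overlay mineral oil, and image for about 48 hours or until the front passes 20 cm. Consecutive-frame subtraction will identify the front. A width will count as steady only when it plateaus and the infection keeps pace with the front.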